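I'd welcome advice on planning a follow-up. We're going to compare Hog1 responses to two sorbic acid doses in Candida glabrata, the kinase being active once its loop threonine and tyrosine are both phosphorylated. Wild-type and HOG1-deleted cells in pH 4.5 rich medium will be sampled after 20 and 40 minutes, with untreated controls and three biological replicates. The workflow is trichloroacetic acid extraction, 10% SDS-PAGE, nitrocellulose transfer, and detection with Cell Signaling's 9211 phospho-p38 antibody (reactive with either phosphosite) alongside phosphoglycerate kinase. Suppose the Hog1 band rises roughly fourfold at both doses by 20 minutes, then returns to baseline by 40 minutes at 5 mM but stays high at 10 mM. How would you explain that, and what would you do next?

An antibody that recognizes either phosphosite counts singly phosphorylated Hog1 along with the fully active form. For that to mislead you, most of the fourfold rise would have to come from molecules carrying only one phosphate. That is unlikely, because Pbs2 phosphorylates both residues in quick succession, and singly phosphorylated forms are mainly intermediates in switching on and off. The return to baseline at 5 mM also shows that these cells can clear the signal within your sampling window. Provided the band is absent from the deletion strain and phosphoglycerate kinase is even, I would read it as activation.

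Your pattern then means a transient response at 5 mM and a sustained one at 10 mM. At pH 4.5, roughly two thirds of sorbic acid is uncharged and can enter cells, where it releases protons and sorbate. At 5 mM, proton pumping by Pma1 and sorbate export by Pdr12 probably catch up, allowing phosphatases to reset Hog1. At 10 mM, the stress probably persists. The similar early signals suggest that dose mainly affects duration, although you may have missed an earlier peak.

Next, I would sample at 5, 10, 20, 40, 60 and 90 minutes, following growth and viability in both strains. Wash out the 10 mM dose to see whether continued signalling needs continued exposure. Then test a PDR12 deletion, which should prolong the 5 mM response if export drives recovery.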